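A plant biochemist would naturally assume that one buffer gives the fairest comparison of pectate lyases, enzymes that soften leaves. Yet some prefer acid and others alkali, so a capable enzyme can appear almost inert in the common solution.

Gene-finding programs likewise seem fairly matched when trained on identical files. However, including long stretches of DNA around each training gene can lower one program's accuracy while sparing another's, for reasons that remain unknown. In both cases, uniform treatment penalises whichever candidate is further from its best conditions.

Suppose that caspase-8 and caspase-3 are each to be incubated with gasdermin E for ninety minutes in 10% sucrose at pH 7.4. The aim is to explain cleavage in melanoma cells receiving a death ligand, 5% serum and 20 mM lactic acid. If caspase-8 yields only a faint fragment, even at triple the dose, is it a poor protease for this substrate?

The caspases correspond to the lyases or programs, and pH is the setting held uniform. Tripling the dose leaves it untouched, so an enzyme effective in these probably acidified cells could be written off.

Limited evidence shows that caspase-8, though weak in standard buffer, cuts gasdermin E markedly better at pH 6.5. It shares Asp270 with caspase-3, which it appears to bypass in acidified cells. Compare pH 7.4, 7.0 and 6.5, with and without enzyme. At 6.5, include a caspase inhibitor and the D270A substrate, each of which should abolish the fragment. Since the question concerns cells, base the verdict on their measured internal pH, wherever the enzyme's optimum lies.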